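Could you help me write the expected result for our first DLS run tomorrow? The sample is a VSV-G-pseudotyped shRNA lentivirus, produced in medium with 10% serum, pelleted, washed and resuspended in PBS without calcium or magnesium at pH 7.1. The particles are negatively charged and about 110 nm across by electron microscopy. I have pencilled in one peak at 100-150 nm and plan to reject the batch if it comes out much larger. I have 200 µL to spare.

Change the prediction to a main peak around 400-500 nm, with some free virions. Washing removes serum proteins that keep these particles apart, and their negative charge does not prevent self-aggregation. That range comes from one laboratory, so check it on your own stock.

First, read unfiltered vector, filtered buffer and a processed mock harvest with attenuation and position fixed. Calculate R by dividing the aggregate peak's intensity by the free-virus peak's intensity.

Next, prepare two vector dilutions tenfold apart, each with 0, 2 and 10% serum, plus serum blanks. Keep the pH below 7.4. Serum per virion is what matters, so expect the lowest R in dilute vector with the most serum, with particles appearing near 60-100 nm.

Since serum contributes signal there too, verify that this aliquot retains its scattering after 0.2 µm filtration. Also check that anti-VSV-G magnetic beads deplete the large peak from the serum-free aliquot.

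Do not reject the batch on size alone. Clustered vector can still transduce, so measure its functional titer.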